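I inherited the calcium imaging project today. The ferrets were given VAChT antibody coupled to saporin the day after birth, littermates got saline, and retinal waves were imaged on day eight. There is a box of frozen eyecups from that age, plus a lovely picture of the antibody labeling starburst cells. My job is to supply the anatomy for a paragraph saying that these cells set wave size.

I should section vertically and examine the full thickness, using calretinin alongside ChAT. That lovely picture only tells me where antibody binds after fixation. The conjugate could have depleted horizontal cells as thoroughly as starbursts, with photoreceptors looking fine and most ganglion cells present. Evidence across regimens is slim, so I need my own counts.

I'll score the inner nuclear layer's outer edge separately, match eccentricities, and compare 1 − (treated density / control density) across classes. If horizontal cells are depleted and calbindin agrees, my paragraph can credit only the treatment.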